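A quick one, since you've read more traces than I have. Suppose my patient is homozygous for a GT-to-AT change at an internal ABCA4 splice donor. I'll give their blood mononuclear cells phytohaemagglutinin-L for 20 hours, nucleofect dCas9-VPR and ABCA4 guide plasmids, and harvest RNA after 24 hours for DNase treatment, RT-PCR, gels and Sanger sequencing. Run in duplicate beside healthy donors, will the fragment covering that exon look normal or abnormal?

dCas9-VPR switches on the cells' own ABCA4 gene, so the patient's variant is transcribed with all its surrounding exons and introns and handed to the ordinary spliceosome. That machinery needs the G at position +1 both to recognise the donor and to splice it properly. With AT on both alleles, there's no intact copy to supply a normal junction.

Could blood cells mislead us by splicing differently from retina? That matters for weak sites or deep intronic variants whose use depends on retinal factors, but this donor is broken in any tissue. Cell type might shift the proportions of the faulty products, and any quirk of the induced blood cells would also appear in your healthy donors.

So it will look abnormal. Most likely you'll see a shorter band from exon skipping, with Sanger showing the flanking exons joined, though cryptic donor use or intron retention is also possible. A cryptic site only a few bases away could look normal on the gel, but the trace will reveal it.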